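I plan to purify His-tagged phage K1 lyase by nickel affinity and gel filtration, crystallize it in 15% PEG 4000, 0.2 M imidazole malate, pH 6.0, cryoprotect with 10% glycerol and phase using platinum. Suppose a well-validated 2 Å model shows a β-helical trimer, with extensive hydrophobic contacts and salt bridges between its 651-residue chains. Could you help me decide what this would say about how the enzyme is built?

The main thing to weigh is whether the crystal could have imposed the arrangement you see. Lattice contacts can select loop conformations, shift a flexible domain or bring monomers together around a symmetry axis. However, they are usually small, scattered patches. To mislead you here, they would have to create extensive, complementary hydrophobic interfaces among three long chains, or refold hundreds of residues into a regular β-helix. That is very unlikely, particularly as a β-helical trimer is a characteristic architecture of phage tailspikes that degrade polysaccharides.

The solution conditions also deserve a moment, since pH can alter salt bridges and heavy atoms can perturb their binding sites. But PEG 4000, imidazole malate at pH 6.0 and 10% glycerol are mild, and platinum generally causes local changes. These, like the His tag, might affect a terminus or a few surface side chains, but should not determine the overall fold or subunit number. A well-validated 2 Å model is ample for tracing the chains and identifying their contacts.

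I would take the structure as strong evidence that the enzyme is built as a homotrimer, roughly 210 kDa in total, of β-helical subunits held together by buried hydrophobic surfaces and supported by salt bridges. That suggests a rigid, stable, tailspike-like assembly, with elongated surfaces suited to binding a polysaccharide chain. Report the buried area per subunit and compare it with the lattice contacts. Your gel filtration run provides a useful cross-check, bearing in mind that an elongated trimer may elute earlier than a globular protein of the same mass. Locating the active site, or showing that catalysis requires trimerization, would take a ligand complex or mutagenesis, but the architectural conclusion stands without those.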